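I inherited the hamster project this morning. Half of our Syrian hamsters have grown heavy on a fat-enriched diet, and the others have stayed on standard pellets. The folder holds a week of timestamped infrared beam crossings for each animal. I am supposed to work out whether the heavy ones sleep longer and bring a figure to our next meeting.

A beam crossing records movement, and diet can change sleep without changing movement in step. Calling quiet stretches sleep can make fattened mice look like normal sleepers when EEG would show an excess. Trying 20, 30, 40 and 50 seconds would not reassure me, since all four fail in those mice.

My figure will therefore show counts by phase and two-hour bin, labelled locomotor activity, with sleep left unresolved. I will request EEG/EMG for both groups. I don't know that hamsters behave like mice, so I'll keep the beams running simultaneously to check.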